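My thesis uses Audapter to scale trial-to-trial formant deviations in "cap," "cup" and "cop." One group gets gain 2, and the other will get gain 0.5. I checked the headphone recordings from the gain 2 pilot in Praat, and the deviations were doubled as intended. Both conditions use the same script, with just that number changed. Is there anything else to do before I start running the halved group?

Yes, pilot attenuation separately. Tracking and filtering errors matter little beside a doubled deviation, but they can dominate a shrunken one. A system that magnifies accurately can still leave around half the natural deviation at gain 0.

Collect trials at gains 0 and 1, and measure both microphone and headphone formants in Praat over 40–60% of each vowel. Convert them to c = 1200 × log2(F / baseline median), with offline medians for each speaker, vowel and window. Then compute D = sqrt(c1² + c2²) per trial and R = mean heard D / mean produced D per speaker.

Gain 1 should give R near 1. Check for mistracking and constant offsets, which can inflate R during attenuation. Unless gain 0 gives R clearly below 0.5, stay near 0 for your halved group. Your planned 0.5 will probably be too weak, although the evidence is limited to one implementation and doesn't cover intermediate gains.

Report R for everyone, and specify in advance that attenuation with R of 1 or more means exclusion.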